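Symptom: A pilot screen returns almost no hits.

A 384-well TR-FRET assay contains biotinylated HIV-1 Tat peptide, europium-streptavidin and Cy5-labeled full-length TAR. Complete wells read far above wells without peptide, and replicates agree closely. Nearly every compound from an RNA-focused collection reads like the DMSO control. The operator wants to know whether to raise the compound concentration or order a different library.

A basic peptide and an RNA can produce strong FRET that does not depend on their binding site. With Tat-TAR, biotin-streavidin detection is prone to this, leaving little signal for a true inhibitor to remove. Wells without peptide cannot expose the problem.

Diagnosis: Calculate R as 665 nm emission divided by 615 nm emission. Swap in Cy5-RNA lacking the bulge, then separately swap in tagged peptide with its arginines substituted. Each should move R toward the no-peptide level, although the RNA mutant may leave a remainder. Next, add each unlabeled wild-type partner and each unlabeled mutant in excess. Only wild type should compete. If the assay fails, changing the library will not repair it.

Remedy: Switch to a peptide comprising an N-terminal FLAG tag, the binding motif and a few native neighbors. Detect it with europium anti-FLAG, and shorten the 5′-Cy5 RNA to roughly 30 nucleotides, since longer TAR retains more bulge-independent signal. Moving biotin onto the RNA is unlikely to help. Repeat the diagnosis and choose by signal loss. Five to ten times background is workable when tenfold competitor removes about two thirds.

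Restarting: Titrate peptide against RNA from a starting point of 50 nM each. Adjust antibody afterward, beginning near 2.5 nM and avoiding an excess, which depresses signal. Incubate partners and compounds for 30 minutes, then for 30 more with antibody. Compute Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competed wells, and rescreen once it exceeds 0.5. Check hits by gel shift and in cells for Tat-dependent transcription, Tat-independent transcription and viability. Expect few to survive.

Caution: Clustering on tetravalent streptavidin is an unproven explanation, and the evidence covers only this pair in one buffer. A streptavidin assay that passes the diagnosis can stay.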